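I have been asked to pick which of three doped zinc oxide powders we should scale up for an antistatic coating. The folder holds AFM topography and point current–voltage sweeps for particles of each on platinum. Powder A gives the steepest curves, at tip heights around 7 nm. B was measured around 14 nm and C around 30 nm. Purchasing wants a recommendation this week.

Choosing A assumes that its current comes through the particles. However, A also puts the tip closest to the platinum, and leakage can imitate conduction out to about 20 nm, well past tunnelling distances. I could end up buying a powder simply because its particles are short.

Before recommending anything, I need gold and vaterite particles spanning these heights on the same platinum, dried alongside the powders and probed with the same tip type and settings. Experience varies among labs, and leakage sometimes ends within a few nanometres, so I must check our instrument.

For every sweep, I will fit G = dI/dV around zero volts and plot it against h = z(tip in contact) − z(substrate). Only points above the height where vaterite reaches the noise and gold stays high can inform the purchase.

A powder below that height remains undecided, and I will request a thicker, continuous piece for supporting evidence. Even valid points give no absolute conductivity, so I can offer a shortlist, which we should then test as coatings.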